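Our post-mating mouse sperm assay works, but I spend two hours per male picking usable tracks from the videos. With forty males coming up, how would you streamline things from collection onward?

I'd put the effort into nonstick chambers and cleaner, more dilute samples, then replace hand picking with fixed filters. Fresh ejaculated mouse sperm often stick to glass by their heads despite BSA, so check whether that's what you're rejecting. Debris, clumps and crossing paths are also easier to prevent than to edit.

- If heads stick, dip warm slides and coverslips in molten 0.5 to 1% agarose in water, drain and dry, then rehydrate with warm medium before loading. Coatings can fail, so compare with uncoated chambers using fresh post-mating sperm, aiming for about 10% stuck or less with normal beating. Poly-HEMA is the fallback.
- Collect at a fixed interval after mating, staggering pairings so samples don't queue. Assuming you're recovering from the uterus, flush gently with about 0.5 ml of warm medium containing BSA, keeping plug material, fat and blood out.
- Let the sample disperse and settle for five to ten minutes at 37°C, then draw from the same height each time with a wide-bore tip. This favours swimmers, so score total motility on a mixed aliquot first.
- Dilute until paths rarely cross, starting around 1 to 2 million/ml. Use a chamber 80 to 100 µm deep and wait for drift to stop.
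- Record 10 to 15 preset fields for one to two seconds each, at 60 frames per second or more, using negative phase contrast or dark field. Check the first clip immediately, while you can still dilute.
- Batch process with your CASA software, or TrackMate in Fiji. Filter on head size, duration (at least half a second) and implausible jumps, aiming for 200 tracks per male. Flag anchored heads for exclusion, since they pass as motile and lower VSL. Otherwise avoid filtering on speed or straightness, which could remove the very effect you're measuring.

Before starting, tune the filters on a few males you've already scored, then test them on another four or five, including a poor sample. If the per-male results agree closely relative to the difference you care about, lock the settings. After that, just spot-check overlays and log the fractions attached and rejected, since a difference between groups can signal bias.

If debris still defeats the tracker, Hoechst staining with fluorescence imaging helps, provided you confirm that the dye and illumination leave motility unchanged. Otherwise, review randomly ordered tracks, blind to group, and stop at 50 to 100 acceptable ones. More males usually buy you more precision than more tracks per male.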